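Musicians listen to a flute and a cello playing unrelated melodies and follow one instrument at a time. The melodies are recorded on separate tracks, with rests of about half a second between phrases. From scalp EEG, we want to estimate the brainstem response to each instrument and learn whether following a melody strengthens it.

Write the EEG as y = h∗x + c + noise, where x is one track's modeled auditory nerve rate, h is the brainstem response, and c is cortical activity evoked when phrases stop and restart. Deconvolution returns

h + IFFT[conj(X)·C / |X|²],

plus noise, with capitals denoting spectra. Because c is locked to the rests in x, the second term survives averaging. It is slow, crosses zero lag, and depends on attention, so it can mimic a change in h, even after high-pass filtering.

To reduce c, zero the EEG during either instrument's long rests, preserving timing. Use this same masked spectrum Y for both tracks:

TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)].

The sum and mean run over trials, and b is inverse EEG variance normalized to sum to one. Correct for model latency. Since estimates also vary with the material, each melody must be both attended and ignored.

The evidence is thin and comes from speech, so average the EEG around rests to see which lengths evoke responses. Plot long negative lags with and without masking, and compare wave V only once baselines agree.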